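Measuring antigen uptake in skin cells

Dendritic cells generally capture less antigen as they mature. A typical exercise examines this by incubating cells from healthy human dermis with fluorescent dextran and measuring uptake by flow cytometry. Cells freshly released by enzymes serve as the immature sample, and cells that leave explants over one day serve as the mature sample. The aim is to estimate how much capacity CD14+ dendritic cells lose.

Sort CD14+CD1c+ cells from both sources before adding dextran, setting each boundary with a fluorescence-minus-one control and retaining dim positives. CD14 alone is insufficient even after autofluorescent cells are removed. Enzymes also release CD1c− macrophage-like cells, which ordinarily remain in the dermis, whereas the migrating cells are essentially CD1c+. Uptake by macrophages would thus count only toward the immature sample, and its absence would resemble maturation. Because findings vary among laboratories, confirm that CD1c− cells are recoverable from the spent explants and uncommon among the cells that left.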